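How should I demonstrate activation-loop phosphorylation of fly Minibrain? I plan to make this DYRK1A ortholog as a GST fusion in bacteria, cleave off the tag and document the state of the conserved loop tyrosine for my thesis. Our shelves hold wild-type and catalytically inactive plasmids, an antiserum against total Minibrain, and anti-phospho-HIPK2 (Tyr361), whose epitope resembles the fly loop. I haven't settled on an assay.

The obvious assay with those materials would test a statement about one residue by switching off the whole enzyme. That leaves a gap in the argument. An inactive kinase lacks all of its self-added phosphates, so a probe binding any of them will appear to pass, however often you repeat the experiment.

If Minibrain phosphorylates itself on tyrosines outside the loop, your borrowed antibody might bind those, and your thesis would credit the loop with signal from elsewhere. There is a concrete reason to suspect this. Despite a similar epitope, the antibody is not site-specific on bacterially expressed DYRK1A: it still recognises the Y321F loop mutant, probably through other autophosphorylated tyrosines. Minibrain may offer different tyrosines, so it needs its own test. Wild type against inactive protein can support only tyrosine autophosphorylation.

Change the loop tyrosine to phenylalanine and prepare all three proteins identically. Blot them with the HIPK2 antibody and a general phosphotyrosine antibody, normalising to your total Minibrain signal and using the inactive protein as background.

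If the loop mutant keeps its HIPK2 antibody band, the reagent is not site-specific for your protein. If the band goes, check that the mutant still carries phosphotyrosine, since otherwise you may just have made a second dead kinase. Name the residue when the band is lost and other autophosphorylation survives, and settle an ambiguous outcome by tandem mass spectrometry.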